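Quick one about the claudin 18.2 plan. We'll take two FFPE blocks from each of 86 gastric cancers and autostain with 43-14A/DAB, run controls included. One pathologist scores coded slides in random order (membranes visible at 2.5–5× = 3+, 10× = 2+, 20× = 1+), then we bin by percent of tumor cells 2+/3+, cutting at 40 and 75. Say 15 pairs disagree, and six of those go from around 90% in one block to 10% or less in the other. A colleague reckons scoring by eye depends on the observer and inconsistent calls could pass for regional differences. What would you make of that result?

I'd read that as real regional heterogeneity, most clearly in those six tumors. Scoring by eye can shift an estimate by roughly 10 or 20 points, or blur 1+ and 2+, so some of the other nine pairs could be scoring noise if they sit near 40 or 75. But going from 90% to 10% would mean misjudging most of the tumor on a slide. That's implausible for one pathologist applying a fixed magnification rule to coded, randomized slides with controlled staining. Report 15 of 86 (17%) as discordant, including six (7%) with major differences. In those six, a single block could give quite the wrong impression of the tumor.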